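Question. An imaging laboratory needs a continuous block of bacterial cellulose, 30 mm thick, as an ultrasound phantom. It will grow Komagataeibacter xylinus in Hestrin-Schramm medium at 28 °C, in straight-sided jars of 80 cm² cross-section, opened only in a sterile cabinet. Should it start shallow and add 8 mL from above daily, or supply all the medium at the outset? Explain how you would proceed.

Model answer. Daily opening suggests a contamination risk, but the sterile cabinet makes that a poor basis for choosing.

Daily feeding is better, since an unfed pellicle stalls after about a week, but it means repeatedly covering a free-floating product with liquid. Wherever material is made at the boundary with air, sinking the existing layer lets an independent one form above it. Here the increasingly heavy pellicle goes under even with 8 mL, a depth of just 1 mm. The laboratory would spend over a month making a stack of sheets with liquid between them, which is no continuous phantom.

It should therefore feed daily, with the first pellicle held in place. Mount woven stainless mesh level and immobile, and bring the inoculated medium just up to it. Choose an aperture near 1 mm, a working value found by experience. The cellulose has to enter the openings, so it only rests on 0.2 mm mesh, whereas 2 mm mesh grips so tightly that more stays behind at harvest. Begin feeding once the pellicle has formed within the mesh, and allow about five weeks, with over 30 mm of headspace, before peeling off the block.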